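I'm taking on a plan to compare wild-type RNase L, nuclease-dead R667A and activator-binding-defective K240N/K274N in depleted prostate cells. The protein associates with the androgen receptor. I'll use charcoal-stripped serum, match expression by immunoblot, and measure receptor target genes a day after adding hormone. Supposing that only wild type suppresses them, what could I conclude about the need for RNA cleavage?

Both tests would be failures of altered proteins whose remaining abilities I hadn't measured. Residues that serve one function often brace another, so a mutant can fail for a reason unrelated to its label. I remember that changing the partner-binding pocket of the kinase Fes leaves the domain folded, yet may disturb a separate surface that activates the enzyme.

Two mutants feel safer than one, but each could carry hidden damage. R667A might alter conformation, and the double substitution hits motifs that may hold domains together. Either might impair partner binding without changing a band. I'd be drawn towards declaring cleavage necessary, when I had shown only that these variants don't rescue.

What's missing is a minimal change at a direct activator contact. Y312A is such a mutant: it is inactive in cleavage assays, yet suppresses androgen signalling where both of mine fail. I'll add it at matched levels, together with residues 1–335, which retain the interaction domain and have no nuclease. I'll check every variant for ribosomal RNA cleavage after transfecting the activator 2-5A. If Y312A is inactive and rescues, I'll take cleavage to be probably dispensable, and test the fragment in knockout cells to exclude residual cutting.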